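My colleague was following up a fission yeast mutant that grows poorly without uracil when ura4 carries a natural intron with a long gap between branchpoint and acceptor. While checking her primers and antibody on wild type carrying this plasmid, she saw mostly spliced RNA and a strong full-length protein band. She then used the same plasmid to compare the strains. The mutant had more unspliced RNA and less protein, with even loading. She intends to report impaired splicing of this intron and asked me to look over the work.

The telling detail is the strong wild-type signal in her reagent checks. It shows that this construct makes enough spliced RNA and protein for a loss to be seen.

A long branchpoint-to-acceptor gap often weakens an intron, and colonies need less product than gels or blots do. A reporter that separates strains on plates can therefore leave even wild type with almost no spliced band. Had that happened, I would have suggested shortening the gap in stages and using an intermediate version for the molecular work.

Here, measured output settles the matter, whatever the spacing might suggest. RNA folding may bring the two sites closer, although her data do not test that and her conclusion does not depend on it.

Reusing the plasmid was right, and so is her reading. Increased intron retention, reduced protein and poor growth all support impaired splicing. She should present the three assays together, with the ordinary biological replicates and controls lacking reverse transcriptase. No additional reporter is needed.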